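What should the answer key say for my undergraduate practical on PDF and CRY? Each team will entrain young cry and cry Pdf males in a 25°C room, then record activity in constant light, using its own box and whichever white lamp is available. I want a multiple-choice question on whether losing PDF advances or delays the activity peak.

A key with one direction could fail students who measured correctly. Dim light makes cry Pdf flies peak later than controls, but bright light can make them appear earlier, while cry flies hardly budge.

Assign boxes to 30, 300 and 1,000 lux, checked at the tubes, with both background-matched genotypes in each. Have students fit each fly's cosine peak on the second constant-light day, before rhythms weaken, and compare circular means where peaks cluster. Pool the differences in a plot against lux, and award credit for stating the activity shift together with its intensity.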